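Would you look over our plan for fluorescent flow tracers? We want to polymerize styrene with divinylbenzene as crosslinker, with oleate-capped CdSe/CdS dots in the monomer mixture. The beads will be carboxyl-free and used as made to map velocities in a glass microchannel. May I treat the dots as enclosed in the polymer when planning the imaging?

Treating them as enclosed is right for your recipe. Dots end up near the surface, with an accompanying drop in amine coupling, when they are loaded into carboxylated, non-crosslinked polystyrene. Yours is crosslinked and has no carboxyls, and in that material dots added during polymerization collect in the core. You also have nothing to conjugate, so there is no capacity to measure.

Polymerize as intended, wash off residual monomer and free dots, and choose an exposure that suits the beads' brightness. Then seed the channel and record your velocity maps.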